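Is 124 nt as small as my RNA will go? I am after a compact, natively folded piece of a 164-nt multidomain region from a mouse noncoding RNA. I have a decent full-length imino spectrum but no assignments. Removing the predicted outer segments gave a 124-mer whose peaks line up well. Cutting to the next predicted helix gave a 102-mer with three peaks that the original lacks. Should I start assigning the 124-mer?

Calling 124 nt the minimum could leave you assigning dozens of unnecessary residues. Your 102-mer only shows that those particular ends are bad. It may contain a stranded half-helix that mispairs, and a deeper cut could cure that. Predicted boundaries are too unreliable to settle it.

Order primers that move each end inward by 10 nt at a time. Make the symmetric series, then lopsided combinations, going well below 102 nt. Include transcription additions when counting.

Run everything under your reference conditions. You want no new imino peaks and no lost core peaks. As a working rule, a full-length peak is core if a shorter fragment still shows it.

Wherever neighbours switch behaviour, say from surplus peaks to missing ones, hold one end still and lengthen the shorter construct by single nucleotides, even if both neighbours look bad. One residue can make the difference. Then try trimming the other end.

Verify your shortest match against the full-length imino NOESY, plus activity if measurable. Support for such sharp boundaries is still slim, so yours may prove more forgiving.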